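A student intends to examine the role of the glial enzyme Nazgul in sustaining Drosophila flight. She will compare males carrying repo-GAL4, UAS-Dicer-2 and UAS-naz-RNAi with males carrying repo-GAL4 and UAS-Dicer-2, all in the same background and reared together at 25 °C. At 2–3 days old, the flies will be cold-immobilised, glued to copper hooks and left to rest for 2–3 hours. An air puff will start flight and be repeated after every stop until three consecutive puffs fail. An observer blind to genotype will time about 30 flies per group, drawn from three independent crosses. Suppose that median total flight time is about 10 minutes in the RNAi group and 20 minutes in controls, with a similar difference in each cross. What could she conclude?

Let's start with what the stopwatch measures, which is how long a tethered fly keeps beating its wings before puffs stop restarting it. That depends on motor drive, fuel and responsiveness to the puff. Could handling halve it? Both groups get the same chilling, glue and hours of recovery, and both carry GAL4 and Dicer-2. A lingering cold effect would have to be large and specific to genotype, which seems unlikely.

Now we imagine that Naz has no role in flight. To see this result anyway, we would need the RNAi insertion itself, or silencing of another transcript, to halve flight time. The shared background removes most ordinary strain differences, and a single copy of an undriven insertion is rarely that harmful. Off-target silencing is more credible, especially with Dicer-2, and repeating the crosses cannot exclude it. Still, knockdown of the intended gene is the likelier cause.

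We should also ask whether these flies are simply unwell. A median of ten minutes shows that they can initiate and maintain flight, which argues against a gross wing or motor defect. A subtler developmental effect remains possible because repo-GAL4 is active well before adulthood.

She can conclude that expressing naz RNAi in glia reproducibly cuts total tethered flight time by about half, supporting a contribution of glial Nazgul to sustained flight. A second, non-overlapping RNAi with an undriven control would firm up the attribution to naz. The result does not yet identify the biochemical mechanism or show whether the requirement is developmental or adult.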